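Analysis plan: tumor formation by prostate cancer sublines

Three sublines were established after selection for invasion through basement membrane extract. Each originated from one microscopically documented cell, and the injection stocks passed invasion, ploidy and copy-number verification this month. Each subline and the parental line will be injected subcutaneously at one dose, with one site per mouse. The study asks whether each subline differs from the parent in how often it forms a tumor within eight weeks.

Tumors will be attributed to the subline injected. Such attribution is unsafe for bulk-selected cultures, where residual parental-like cells can generate most of the tumor tissue and marker frequencies must be followed from inoculum to lesion. These stocks are newly checked clones, with no such residual population. The analysis will therefore be a standard comparison of incidence.

Mice will be allocated randomly, and assessors will be blinded. The primary outcome will be a histologically confirmed tumor by week eight. Animals euthanized earlier for tumor burden will count as positive. Unrelated early losses will be listed, and the analysis will be repeated counting them first as positive and then as negative.

Incidence will be calculated as tumor-bearing mice divided by evaluable mice, with an exact 95% binomial interval. Each subline will be compared with the parent by a two-sided Fisher's exact test, with Holm adjustment across the three tests.

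Results will be reported separately for each clone, and conclusions will be limited to this dose, site and mouse strain.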